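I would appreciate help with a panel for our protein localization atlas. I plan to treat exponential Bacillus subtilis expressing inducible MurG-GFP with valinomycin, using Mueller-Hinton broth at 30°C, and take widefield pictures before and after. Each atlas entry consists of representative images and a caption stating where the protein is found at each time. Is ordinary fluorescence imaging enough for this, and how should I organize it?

Yes, it is enough. Trouble arises when someone takes large MurG foci as evidence that a drug inhibits wall synthesis, since valinomycin produces them just as vancomycin and nisin do. Your caption will state only where the protein is. Imaging answers that directly, and the answer stands regardless of what moves the enzyme.

Here is how I would run it.

1. Grow the strain in your broth with 300 mM KCl, which valinomycin treatment requires. Keep the inducer level constant between cultures so that the pictures are comparable.
2. At an OD600 of 0.3, photograph the starting culture and divide it. Give one half valinomycin and the other the same volume of solvent. Keeping the control in the same high-potassium medium prevents you from attributing a salt effect to the drug.
3. Start at 10 µg/mL and adjust until growth falls by 50–70% without lysis. You want the atlas to show intact cells.
4. Image both halves at 10 and 30 minutes. Mount fresh samples each time and work promptly, so that the stated times are accurate.
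5. Use one exposure for all samples, chosen so that bright foci do not saturate and faint ones remain visible. Take a transmitted-light picture of each field for cell outlines.
6. Record large foci, small foci and diffuse signal separately. Expect large foci alongside small ones, with the small ones dwindling as treatment continues. That change is the reason to show both times.
7. Repeat with independent cultures, then select fields that reflect the typical pattern. Display them with matching contrast and a scale bar.

In the caption, give the medium, dose and time, followed by the distribution you see. You have no need for movement measurements or potential assays here, so go ahead with the MurG-GFP imaging.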